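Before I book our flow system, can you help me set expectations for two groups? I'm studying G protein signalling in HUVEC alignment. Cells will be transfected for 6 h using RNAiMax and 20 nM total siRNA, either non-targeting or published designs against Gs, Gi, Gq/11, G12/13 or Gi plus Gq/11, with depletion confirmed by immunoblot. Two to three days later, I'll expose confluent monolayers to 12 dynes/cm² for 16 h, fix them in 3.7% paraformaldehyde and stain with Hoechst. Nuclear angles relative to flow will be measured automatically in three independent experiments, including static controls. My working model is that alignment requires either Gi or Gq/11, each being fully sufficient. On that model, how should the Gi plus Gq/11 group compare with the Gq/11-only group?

Besides loss of Gi, the combined group differs from the Gq/11-only group in the dose of each siRNA. With the total fixed at 20 nM, the Gq/11 share presumably halves. Since either pathway is sufficient, enough surviving protein could preserve alignment. However, effective siRNAs commonly work near maximally at a few nanomolar, so dilution is unlikely to matter much, and the planned immunoblots will show whether depletion matches the single-family groups.

The combination also contains more sequences, raising the possibility of off-target or toxic loss of alignment. Total RNA and transfection conditions are matched, so general transfection stress should largely cancel. Sequence-specific effects do not cancel against non-targeting siRNA, but each sequence is also present, at a higher dose, in a single-family group. An artefact would therefore need to appear only in combination and be strong enough to prevent alignment while leaving a confluent monolayer. That is unlikely if both single-family groups align normally.

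On the working model, the Gq/11-only group should align about as well as non-targeting controls, because Gi remains available, while the Gi plus Gq/11 group should align markedly less and approach its static control. Sixteen hours at 12 dynes/cm² should be adequate to reveal this. With angles folded into 0–90°, the Gq/11-only mean should fall clearly below 45°, whereas complete loss of alignment would give a mean near 45°, with about a third of nuclei within 30° of flow. Residual protein may leave a slight bias.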